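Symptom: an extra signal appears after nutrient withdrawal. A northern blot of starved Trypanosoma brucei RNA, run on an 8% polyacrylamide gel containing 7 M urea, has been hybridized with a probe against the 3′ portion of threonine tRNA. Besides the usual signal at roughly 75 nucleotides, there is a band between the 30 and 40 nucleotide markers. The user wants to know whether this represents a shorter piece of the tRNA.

Yes, read it as a fragment and estimate its size from the ladder. Band order becomes unreliable when nearly full-length tRNAs differ by only a few nucleotides, as when this tRNA loses CCA and runs just above its intact form. Your extra band lies at about half the full length, a gap far too large for that small mobility effect to reverse. Plot log marker length against migration distance and interpolate as usual. Its position and hybridization fit the 3′ half, which is about 37 nucleotides long.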